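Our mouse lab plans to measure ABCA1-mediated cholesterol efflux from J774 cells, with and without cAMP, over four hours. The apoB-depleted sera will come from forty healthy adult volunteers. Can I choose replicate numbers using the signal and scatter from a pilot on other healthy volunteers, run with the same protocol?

Best answer: Borrowing an expected signal is risky when the new material differs in whatever sets that signal. Storage rules for simple esters, for example, overstate how well acid protects certain amine-bearing polymers.

In this assay the mismatch arises with mouse serum, where ABCA1 provides only about 1 point (range 0–2) of a 10–12% total. Human expectations can overstate that severalfold and leave a study short of replicates. Your macrophages are murine, but both sets of sera are human, so the pilot represents your samples.

Go ahead with its figures. Use the well-to-well scatter to choose replicates, at least three per condition, and the between-donor variation for your ordinary power calculation.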